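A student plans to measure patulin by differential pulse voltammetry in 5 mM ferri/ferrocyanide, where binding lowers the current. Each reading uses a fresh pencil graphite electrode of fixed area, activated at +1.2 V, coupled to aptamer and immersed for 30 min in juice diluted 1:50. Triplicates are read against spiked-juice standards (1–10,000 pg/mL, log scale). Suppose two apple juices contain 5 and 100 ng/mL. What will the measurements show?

Start with what the electrodes will actually see. After the 1:50 dilution, the juices contain 100 and 2,000 pg/mL. Both lie inside the 1–10,000 pg/mL calibration, and their twentyfold difference is 1.3 log units, about a third of its four-decade span.

Because every reading uses a new electrode, you might worry that differences in graphite surface, activation or aptamer loading could obscure that gap. Such scatter is real, and a logarithmic calibration magnifies it when current is converted to concentration. To confuse these juices, though, it would have to approach a third of the whole calibrated response. Fixed area and a common activation procedure should keep it well below that. As a rough illustration, scatter equal to 5% of the response span would be 0.2 log units per electrode, or about 0.12 for a triplicate mean. That gives an uncertainty of around 30% in concentration, which is small beside a twentyfold difference. Preparing standards and samples together also keeps day-to-day shifts out of the comparison.

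Juice polyphenols and other components could also coat the electrode and lower the current. However, the fiftyfold dilution reduces that burden, and standards in equally diluted, patulin-free juice account for the shared background. Remaining differences between two apple juices are unlikely to mimic or cancel 1.3 decades of response.

You should therefore see both juices lower the ferri/ferrocyanide peak relative to the blank, with the 100 ng/mL juice giving clearly the smaller current. The separation should be about 1.3 times the calibration slope per decade. The student should read approximately 100 and 2,000 pg/mL from the curve and, after multiplying by 50, recover about 5 and 100 ng/mL.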